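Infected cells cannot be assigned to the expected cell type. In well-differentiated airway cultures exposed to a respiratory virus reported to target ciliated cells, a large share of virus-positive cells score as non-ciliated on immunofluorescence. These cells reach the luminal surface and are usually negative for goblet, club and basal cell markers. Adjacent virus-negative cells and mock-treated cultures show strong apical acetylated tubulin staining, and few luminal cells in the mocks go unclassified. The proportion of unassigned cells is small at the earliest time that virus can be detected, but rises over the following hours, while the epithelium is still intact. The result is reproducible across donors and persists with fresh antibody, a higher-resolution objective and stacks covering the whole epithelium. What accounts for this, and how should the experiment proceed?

The unassigned cells are most likely ciliated cells that lost their tuft staining after infection. Several respiratory viruses cause cilia to shed or resorb, and with rhinovirus C, acetylated tubulin can disperse through the cell by 12 hours while the ciliated-lineage factor FOXJ1 persists. Either way, the tuft stops reporting what the cell originally was. That explains why the fraction grows with time, spares uninfected neighbours and has no counterpart in mocks.

Less likely, the cilia remain but have lost acetylation, or the virus spreads later into secretory or intermediate cells that then lose their own markers. I would separate these possibilities as follows.

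1. Restain existing material with markers that do not need an intact tuft. Combine viral antigen with FOXJ1 and a basal body marker such as centrin or γ-tubulin, which often work best after methanol fixation. Score FOXJ1-positive cells as ciliated, and record tubulin separately as apical, dispersed or absent. Dozens of basal bodies in a tuftless cell, even if displaced from the surface, are strong evidence of ciliated lineage. FOXJ1 does not persist in every system, even with rhinovirus C, so its absence is inconclusive. Check it against basal bodies for your virus and time points.

2. Check the cilia independently with β-tubulin IV or ARL13B, plus transmitted light. Visible cilia without acetylated tubulin indicate a staining change rather than cilia loss.

3. Run a time course with matched mocks in at least three donors, starting at first detection and sampling every 4 to 6 hours through the rise. Use a short inoculation and wash to tighten the timing, and base the tropism claim on the earliest samples.

4. Count every cell type per unit area, blind to condition. Tufted cells should decline as tuftless ones rise, with their sum and the secretory counts staying roughly constant. FOXJ1 also marks immature cells, so confirm that FOXJ1-positive cells lack tufts more often when infected than in neighbours and mocks. Falling secretory counts would suggest a second target. Keep apical washes to check for shed cells and cilia.

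If identity remains uncertain, label the cilia with a live tubulin dye and follow individual cells infected with a reporter virus, or use electron microscopy to look for basal bodies in cells containing virus. Until their lineage is confirmed, report these cells as virus-positive and tuft-negative, because calling them non-ciliated implies a tropism that the data do not establish.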